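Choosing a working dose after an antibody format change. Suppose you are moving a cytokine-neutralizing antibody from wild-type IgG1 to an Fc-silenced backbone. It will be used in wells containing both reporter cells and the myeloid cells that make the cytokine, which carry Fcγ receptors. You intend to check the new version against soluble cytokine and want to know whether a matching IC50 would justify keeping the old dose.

A soluble IC50 comes from antibody meeting ready-made cytokine with no producers present, so it can miss differences that appear when they share the well. For IL-23, wild-type and LALA antibodies match in a premix, yet the wild type is about 5 to 20 times more potent in co-culture with CD64-positive THP-1 cells. Silencing the Fc lowers potency there, and restoring it raises potency. Other cytokines and producers may or may not follow suit.

To check yours, titrate the matched pair in co-culture and against premixed conditioned medium, using one reporter line throughout. Put both versions on the same plate with an isotype control. Cover both plateaus, as neither version can be counted on to retain its soluble IC50. Read the co-culture when the antibody-free signal peaks, and add human IgG if your application contains it.

Calculate the ratio of silenced to wild-type IC50 for each assay. If both ratios are near one, continue ranking by the soluble assay. If only the co-culture shows a gap, set the new dose from the silenced antibody's co-culture curve.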